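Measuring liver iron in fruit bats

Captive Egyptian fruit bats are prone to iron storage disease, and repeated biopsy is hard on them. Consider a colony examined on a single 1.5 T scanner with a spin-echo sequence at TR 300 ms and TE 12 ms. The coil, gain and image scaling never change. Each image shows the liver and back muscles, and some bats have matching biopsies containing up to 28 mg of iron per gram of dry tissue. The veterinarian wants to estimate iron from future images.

A hasty calibration would divide liver signal by muscle signal, and its estimates could be needlessly imprecise. Division cancels changes in scanner scaling, but a fixed setup leaves little to cancel, while the muscle's own variability enters every result. This matters most at short TR and below about 34 mg/g. Expect a benefit from muscle only near TR 1200 ms, and a slight one at that.

Begin with the liver alone. On a central slice, take the mean intensity, S, of a uniform region free of vessels and artifacts, about 10 × 10 mm if the organ allows. Fit ln(biopsy iron) = a + b × S by Passing–Bablok regression, leaving S untransformed. The slope will be negative, and a new scan gives iron as exp(a + b × S).

Support for this approach is limited and comes from pigs, so bats, fibrotic livers and surface coils need their own validation. Predict each bat from a fit that excludes it, and compare percentage errors with and without the muscle reference. Monitor drift with a phantom, because the equation holds only while scanner, coil, gain and scaling stay constant.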